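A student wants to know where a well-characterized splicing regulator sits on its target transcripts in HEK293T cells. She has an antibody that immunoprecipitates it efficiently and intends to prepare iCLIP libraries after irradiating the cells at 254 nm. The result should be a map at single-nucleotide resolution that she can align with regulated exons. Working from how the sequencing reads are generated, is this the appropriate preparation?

Begin with what one read records. UV at 254 nm joins a base to an amino acid in direct contact with it. After the protein is digested, a small peptide remains on that base. Reverse transcriptase often stops there, so the end of the cDNA marks the contact. The map's precision thus comes from the crosslink itself.

Next, consider when UV's modest yield should change the choice. In phase-separation searches for new RNA-binding proteins in HEK293T cells, the measured quantity is recovered protein. There, 0.1% formaldehyde for 10 minutes gives much more than UV at 400 mJ/cm² while still excluding histone H3 and actin, making it the better way to find candidates.

This student needs nucleotide positions for a protein she already knows. Formaldehyde capture does not establish direct contact, and it could add RNA held by neighboring proteins. Extra material would not replace the positional mark that her analysis reads. Her antibody concentrates the complexes that do form, and PCR amplifies their cDNA.

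The procedure follows from this reasoning.

1. Irradiate chilled, rinsed cells at 254 nm, typically with 150 to 400 mJ/cm², so that contacts become covalent. Keep an unirradiated control.
2. Lyse the cells and digest partially with RNase to leave fragments long enough to map.
3. Immunoprecipitate, wash stringently and ligate the 3′ adapter.
4. Run an SDS gel, transfer to nitrocellulose and excise the region just above the protein, which separates its complexes from free RNA.
5. Digest with proteinase K, reverse-transcribe with primers carrying unique molecular identifiers, and complete and sequence the library.
6. Align the reads, collapse PCR duplicates and assign each crosslink to the nucleotide immediately before the read start.
7. Keep sites that recur across replicates and stand above background.

Every coordinate traces back to a UV crosslink at a point of contact, so she should irradiate the cells as planned.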